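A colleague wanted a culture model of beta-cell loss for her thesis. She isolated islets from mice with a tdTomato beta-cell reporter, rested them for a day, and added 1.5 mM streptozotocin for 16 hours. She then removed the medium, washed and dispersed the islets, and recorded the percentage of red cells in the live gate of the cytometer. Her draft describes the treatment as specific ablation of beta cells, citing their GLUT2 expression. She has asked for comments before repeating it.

The claim of specificity needs its own measurement. In intact mouse islets, 16 hours at about 1 mM can deplete beta cells selectively, but her dose should be expected to kill nearly all cells of either kind. Whether the neighbours die from the drug itself or from the islet collapsing is unknown. Her analysis would conceal this, because she discarded shed cells and looked only at proportions among survivors.

The repeat should go as follows.

1. Rest the islets for 24–48 hours. Allocate 70–100 each to vehicle and to 0.5, 1.0 and 1.5 mM freshly dissolved drug for 16 hours.
2. Include another 1.5 mM dish with 10 micromolar olaparib, present from three hours beforehand. This PARP inhibitor should prevent the death, showing that the assay detects protection and that heavy killing need not reflect rough handling.
3. Image the islets for disintegration. Save the medium and combine it with the trypsin-dispersed cells.
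4. Add counting beads and a viability dye brighter than beta-cell autofluorescence.
5. Gate out debris, then count living red cells, living non-red cells and all dead cells. A dead cell without tdTomato may well have been a beta cell, so do not classify the dead.
6. Express each group as a percentage of the total, including the dead. Divide each living percentage by its vehicle counterpart to estimate survival, provided the beads show comparable recovery.
7. Adopt a concentration that reduces beta survival while non-beta survival remains close to one. Step down if both decline.

The last step matters most, and it would apply equally if she changed to TNF-alpha, IL-1beta and interferon-gamma, which together kill both populations. The suggested doses have a small evidence base in male C57BL/6 islets, cultured with 11 mM glucose and 10% serum. Her thesis should rely on the window she measures herself.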